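Nipagin (methylparaben or Tegosept), the routine antifungal in fly media, can hide a synthetic supplement's benefit. In peroxisome-deficient fruit flies, synthetic C12:0 or C14:0 triacylglycerols fed in yeast paste fail to improve survival when the agar beneath contains nipagin, but rescue when it is left out. Standard plates therefore make an active ingredient look inactive.

A working positive control will not warn you. Even with nipagin, 5% coconut oil raises survival to adulthood from about a fifth to about half, and triacylglycerols purified from the oil also rescue. Omitting nipagin without a supplement does not help. Test these synthetic fats in such flies on nipagin-free agar from the start.

The cause is unsettled. On standard plates, the synthetic preparations slightly reduce the survival of healthy flies, perhaps through impurities or the fats themselves. One possibility is that this burden combines with mitochondrial stress from nipagin to cancel the benefit. Another is that, without the antifungal, yeast or other microbes break the fats down into something easier to absorb or less harmful. Omission works either way.

Prepare plates with 2% agar, 2.5% sucrose and 25% apple juice, leaving out the nipagin. Mix the supplement into fresh yeast paste (42 g of yeast with 10 ml of tap water), taking the 5% that works for coconut oil as a starting dose. Start with five groups of 25 first-instar larvae per condition, and score survival to adulthood, treating plates as replicates. Include unsupplemented mutants on the same agar to separate rescue from any effect of the medium. Use the natural oil as a positive control, and give healthy flies the same diets to reveal harm from the preparation. Use fresh plates and record microbial growth.

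This masking is established for these two synthetic fats in Drosophila Pex19 null mutants on apple juice agar. Standard plates remain suitable for detecting rescue by coconut, babassu or palm kernel oil. Check before trusting a negative result with other mutants, animals, supplements or preservatives, or with cooked fly food.

If a supplement fails in one of those settings while its natural source works, rear supplemented and unsupplemented animals with and without the preservative in one batch, keeping the controls above. Rescue only without the preservative indicates masking, whereas continued failure or equal improvement in all groups means you should examine purity, dose and uptake.

By default, leave nipagin out when testing synthetic fats in peroxisome-deficient flies, do so before reformulating or rejecting them, and report the medium with your result.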